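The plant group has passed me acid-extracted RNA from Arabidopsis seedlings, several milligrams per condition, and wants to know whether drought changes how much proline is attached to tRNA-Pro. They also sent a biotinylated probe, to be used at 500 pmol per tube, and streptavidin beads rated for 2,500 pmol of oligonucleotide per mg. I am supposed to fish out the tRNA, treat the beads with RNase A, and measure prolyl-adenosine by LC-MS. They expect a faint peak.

I should use only enough beads to hold the probe, and draw on the ample RNA if I need a stronger peak. Mass in mg is about 1.25 times the probe in pmol, divided by the rated capacity, which gives me 0.25 mg.

That pellet will look meager, and I must resist topping it up. With the probe already accommodated, I would gain little capture, while a double portion could forfeit over half my signal. Poorer digestion is the likely reason, though product may also stick or become trapped.

For each tube, I will anneal 250 µg of RNA to the probe in 500 µl of 2× SSC, pH 4.8, at 50°C for an hour. After cooling, I will collect the hybrids on the beads and wash with that buffer. The pellet goes into 10 µl of buffer plus 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, I stop it with 2.2 µl of 50% trichloroacetic acid.

Next I spin, withdraw a fixed aliquot, and spike it with a fixed amount of leucine-enkephalin. I also need to measure the liquid left over, since pellets carry in differing amounts of wash. My readout is the combined 2′ and 3′ peak area divided by the standard's area, multiplied by total supernatant volume over aliquot volume. Tubes lacking RNase or given an unrelated probe should be blank.

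The bead rule rests on little evidence, so I will first try 0.125, 0.25 and 0.5 mg in triplicate on a single watered-plant preparation. The least that gives close to the top signal becomes my setting. If the peak is still faint, I will go to 500 µg of RNA before touching the probe. Watered and droughted samples must then get identical bead and RNA amounts, or I could report a recovery difference as a drought response.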